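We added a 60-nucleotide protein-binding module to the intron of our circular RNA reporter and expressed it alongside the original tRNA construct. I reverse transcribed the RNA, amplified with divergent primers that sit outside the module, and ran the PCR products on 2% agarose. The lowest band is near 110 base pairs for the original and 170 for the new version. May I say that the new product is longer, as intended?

Yes. Mobility misleads when the RNA circles themselves are run on urea gels, where retained folding may slow them without any added length. You loaded linear, double-stranded PCR products, which separate by size on agarose.

Size them in the usual way. Plot the logarithm of marker length against migration distance, read off the lowest band in each lane, and subtract. Your difference of about 60 base pairs agrees with the insert. Report a product of the expected size, to the resolution of the gel.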